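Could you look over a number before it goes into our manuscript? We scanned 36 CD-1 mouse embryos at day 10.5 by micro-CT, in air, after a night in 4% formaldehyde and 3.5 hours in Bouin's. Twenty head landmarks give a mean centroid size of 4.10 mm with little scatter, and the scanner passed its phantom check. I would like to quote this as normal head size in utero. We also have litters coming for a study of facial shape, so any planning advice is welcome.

Your living value is probably nearer 5.6 mm. That fixation can shrink a head by a little over a quarter, and the phantom only confirms that you measured the shrunken head accurately.

1. Calculate 4.10 / 0.735, and publish the rounded result with the measurement and divisor. Adding back the percentage lost undercorrects, as does a generic 10–20%. Take no cube root, and state that you assume equal shrinkage along every axis.
2. Verify the divisor, because it rests on little evidence and experience in other labs is mixed. Split your new litters across candidate fixatives and count tail somites. Photograph each embryo submerged and identically posed when fresh, fixed and scanned, then divide each step's mean centroid size by the fresh mean.
3. Assess shape separately. Superimpose the landmarks, regress out stage, and find each embryo's Procrustes distance from its fresh configuration.
4. For the facial study, start with overnight 4% formaldehyde plus 5% glutaraldehyde, then an hour in iodinated contrast agent. Expect to lose under a tenth in size. Using 1% glutaraldehyde preserves size better but can leave heads more distorted after scanning in air.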